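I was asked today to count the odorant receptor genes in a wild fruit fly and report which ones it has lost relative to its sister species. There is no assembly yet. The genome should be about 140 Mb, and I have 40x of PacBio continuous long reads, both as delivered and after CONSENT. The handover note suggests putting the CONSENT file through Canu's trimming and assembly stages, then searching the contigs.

These reads come from error-prone single passes over DNA molecules, so Canu normally corrects them itself. Substituting CONSENT could drop about a third of the assembly and shorten contiguity tenfold or worse, and I would mistake missing sequence for gene loss. I'll feed Canu the raw file. I'll also try miniasm on corrected reads and on raw reads with polishing, since correction can fragment its output too. The evidence is slim, so before counting genes I'll check base accuracy and compare total length, and length in contigs over 50 kb, with 140 Mb.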